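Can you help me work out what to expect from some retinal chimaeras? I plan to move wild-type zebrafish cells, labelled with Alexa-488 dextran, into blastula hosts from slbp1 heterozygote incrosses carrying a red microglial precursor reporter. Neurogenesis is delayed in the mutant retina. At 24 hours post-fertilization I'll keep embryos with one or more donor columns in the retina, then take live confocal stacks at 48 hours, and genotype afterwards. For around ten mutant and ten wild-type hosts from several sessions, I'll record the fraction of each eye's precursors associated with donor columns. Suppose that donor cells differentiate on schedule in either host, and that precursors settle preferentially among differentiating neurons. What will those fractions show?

Your fraction measures how often red cells lie beside green ones, so it responds to graft size as well as to preference. If precursors ignored neurons entirely, it would roughly equal the share of accessible retina within your association distance of a column. Chance overlap could mimic the effect if grafts were consistently much larger in mutants. Smaller mutant eyes may raise that share somewhat, but transplantation before genotyping should otherwise give comparable grafts, and you can measure coverage from the same stacks.

Precursors could also gather around dying donor cells and acquire dextran by eating them. To explain a genotype difference, donor death would need to be substantially greater in mutant hosts, which is not expected of cells differentiating on schedule. Score association with intact columns, disregarding green puncta inside precursors.

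Mutant eyes will probably contain few precursors, making individual fractions coarse. Keep the underlying counts, and treat eyes with no precursors as having an undefined fraction. This adds noise but should not reverse the trend.

Under your assumptions, the fraction should be higher in mutant hosts. There, donor columns are islands of differentiating neurons in a delayed retina, so they should attract more precursors than their coverage predicts. In wild-type hosts, surrounding tissue is equally attractive, so association should be near chance. Compare each eye with its own coverage-based expectation. The total number of precursors may remain lower in mutant eyes even while their donor-associated fraction is higher.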